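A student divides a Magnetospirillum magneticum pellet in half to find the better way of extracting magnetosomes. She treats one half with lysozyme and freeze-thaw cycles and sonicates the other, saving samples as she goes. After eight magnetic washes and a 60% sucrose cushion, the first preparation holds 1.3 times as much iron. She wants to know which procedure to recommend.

1. Why must she first count DNA-stained cells before and after lysis?

Unlysed cells can survive both purification steps, and magnetite may represent only 25–45% of their iron. Weaker lysis can therefore raise the reading.

2. Could 90% lysis explain her result?

Yes. Measured iron exceeds free magnetosome iron by the factor 1 + ku/[f(1 − u)]. With unlysed fraction u = 0.1, relative cell recovery k = 1 and magnetite share f = 0.25–0.45, this gives roughly 1.25–1.45.

3. How can she test this unvalidated estimate?

She should disrupt and rewash an aliquot, looking for cell and iron losses beyond those from rewashing alone.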